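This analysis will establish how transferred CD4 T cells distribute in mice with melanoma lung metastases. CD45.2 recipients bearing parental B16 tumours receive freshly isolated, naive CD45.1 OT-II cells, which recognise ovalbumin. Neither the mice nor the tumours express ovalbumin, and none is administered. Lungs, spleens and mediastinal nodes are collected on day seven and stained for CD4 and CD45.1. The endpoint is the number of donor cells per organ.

Donors will be counted with the conventional gate of live singlets, CD4+ and CD45.1+. Requiring CD4 can miss a large, more cytotoxic population when activated donors keep encountering their antigen in tumour-bearing tissue. These donors are naive and their antigen is absent, so that concern does not apply and CD4 remains a suitable identifier. Tumour-bearing mice given no cells will set the CD45.1 boundary. Gated events will be converted to cells per organ with counting beads and reported for each mouse, with no correction.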